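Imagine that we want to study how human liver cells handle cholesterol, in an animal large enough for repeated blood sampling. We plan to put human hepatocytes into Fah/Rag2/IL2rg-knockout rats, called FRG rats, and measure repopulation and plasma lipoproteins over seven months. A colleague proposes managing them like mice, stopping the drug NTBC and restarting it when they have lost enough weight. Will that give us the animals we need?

Every repopulation figure is the outcome of a competition. Without enough NTBC, the rat's Fah-deficient hepatocytes are injured, and human cells grow into their place. The rat has to stay alive throughout.

On our colleague's plan, most won't. Even with rescue at 10% weight loss, only about a third reach five months. Liver failure comes quickly, and the scales may warn us too late. In moribund rats, weight loss seems not to follow the enzymes ALT and AST, although that observation has no numbers behind it and may not extend to healthier animals.

So here is what you do. Two weeks before transplantation, inject retrorsine intraperitoneally at 30 mg/kg to suppress host hepatocyte division. One week before transplantation, start seven days of 0.2 mg/L NTBC in the drinking water, followed by four days of 5 mg/L, and keep repeating. On transplant day, deliver 2.5 million hepatocytes through the portal vein.

Pay closest attention to dose and duration. Drop to 0.05 mg/L and it is about as lethal as giving nothing. Rise to 0.5 mg/L and injury is only mild. Omit recovery and median survival is around three weeks. Stretch the injury phase to nine days and you lose about half by six weeks.

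Follow the regimen, and most recipients live five months, with successful grafts reaching roughly 30% repopulation by seven. That is known for one FRG line. We can't yet say what retrorsine adds separately, or whether the calendar beats a weight trigger at the same low dose. You can check that retrorsine is acting: host Ki67 staining should fall below the roughly 3% expected from cycling alone.

Before using human cells, cycle a small untransplanted group for two months, with daily weights, enzymes after every phase and humane rescue criteria. You want injury without early rescue. If rescue is needed, use five-day injury phases. If weight and enzymes move together, pilot a low-dose weight trigger alongside. If enzymes surge while weight holds, stay with the calendar.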